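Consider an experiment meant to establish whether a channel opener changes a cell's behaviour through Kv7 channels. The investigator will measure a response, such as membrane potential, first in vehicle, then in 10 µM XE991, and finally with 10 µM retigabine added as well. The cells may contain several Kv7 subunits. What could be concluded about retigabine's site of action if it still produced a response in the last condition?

Start from the current underlying the response, and call its size in vehicle Iv. The blocker spares a fraction f, leaving Ix = f × Iv. The opener multiplies this remainder by some factor g, giving Ir = g × f × Iv. Current therefore exceeds baseline whenever g × f exceeds one, with only one kind of channel involved. Reading a surviving response as off-target silently assumes that f is negligible.

For cloned Kv7.3/Kv7.5 at −20 mV and these doses, f is around one half, and retigabine does carry the current past baseline. Kv7.4 is mostly inhibited and regains little. If poor XE991 sensitivity in Kv7.5 accounts for the contrast, other channels containing it might rebound too.

Because laboratories disagree in their results, obtain the three terms directly. At the working voltage, record Iv in a few cells, apply XE991 until the current stops falling to get Ix, and add retigabine to get Ir. Current regained divided by current lost is (Ir − Ix)/(Iv − Ix), which equals one at full rescue. Pursue a second target on this evidence only if the response persists while Ir stays near zero under the same conditions.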